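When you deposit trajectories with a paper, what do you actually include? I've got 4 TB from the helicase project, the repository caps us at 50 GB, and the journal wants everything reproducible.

Deposit everything needed to rerun the simulations, plus reduced trajectories that support the figures. Journals rarely expect all the raw output, and 50 GB is usually plenty.

I'd include the following:

1. Provide the full solvated topologies, starting coordinates, and equilibrated and final restart files for every replica.

2. Include all run inputs, software versions, recorded seeds and custom parameters, especially for ATP, metals or modified residues, which are hardest to reconstruct.

3. Add imaged, solvent-stripped trajectories of every replica in XTC format, with a matching stripped topology and PDB. Keep the nucleic acid, nucleotide, bound ions and any waters your argument depends on.

4. Supply the analysis scripts, an environment file and the numbers behind each figure. For enhanced sampling, include the bias files and weights.

5. Finish with representative structures, a license and a README linking each figure to its data and script.

Set the frame spacing from a budget of about 40 GB. XTC takes roughly 4-5 bytes per atom per frame, so a 15,000-atom solute costs about 70 kB per frame. That allows around 570,000 frames, or 57 µs at 100 ps spacing. If you're over, thin to 500 ps or 1 ns before dropping any replicas, and keep short, finely sampled segments around important transitions.

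Hydration and fast kinetic analyses may not survive that reduction, so deposit their full-resolution time series with a short solvated example. If the editor wants more, ask the repository for a larger quota or link a second record in your institutional archive. Keep the 4 TB in institutional storage either way, and state in the paper what was removed and how to obtain it.

Before publishing the record, have a colleague regenerate one figure from the deposit alone, which quickly exposes hard-coded paths and mismatched topologies. Reserve the DOI now so it can go in the manuscript.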